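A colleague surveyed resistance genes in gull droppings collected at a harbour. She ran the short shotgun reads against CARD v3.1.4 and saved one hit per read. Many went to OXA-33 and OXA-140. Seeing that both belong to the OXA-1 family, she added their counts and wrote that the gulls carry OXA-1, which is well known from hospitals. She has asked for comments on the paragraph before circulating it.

Adding the counts is reasonable, but the name does not follow from the evidence. In CARD v3.1.4, both references are partial copies of OXA-4, matching it exactly along their lengths. OXA-4 is therefore the candidate, however few reads carried its label. Choosing the famous relative discards that information and could suggest a misleading hospital connection.

She should first align the two references with all family members, comparing length and identity, and retain every complete allele that contains them. Rerunning the search with ties kept will show how many reads cannot choose among the entries.

Next she should assemble each sample and compare the predicted gene with full-length references. The partial entries may still match perfectly, so she needs to inspect reference coverage and runner-up hits. Mapping reads back will test the positions separating OXA-4 from OXA-1 and can expose a mixture. Each read should then count once against the complete gene.

For now, the paragraph can report an OXA-1 family gene, probably OXA-4, and list the two original labels.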